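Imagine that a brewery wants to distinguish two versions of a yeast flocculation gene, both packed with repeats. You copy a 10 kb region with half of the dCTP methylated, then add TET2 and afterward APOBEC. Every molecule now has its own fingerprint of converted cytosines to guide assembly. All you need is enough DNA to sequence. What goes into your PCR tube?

Most of you would choose the four usual nucleotides, and you might get nothing full length. Reach for 5-methyl-dCTP a second time, because it can make these long converted molecules amplify efficiently. It pairs with G, so the fingerprints remain intact. Split your 200 µM dCTP equally between plain and methylated forms, keep the other nucleotides at 200 µM each, and pick a long-range polymerase that accepts both uracil and the analog. We have little evidence on how widely this works, so run a plain reaction too and compare the bands.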